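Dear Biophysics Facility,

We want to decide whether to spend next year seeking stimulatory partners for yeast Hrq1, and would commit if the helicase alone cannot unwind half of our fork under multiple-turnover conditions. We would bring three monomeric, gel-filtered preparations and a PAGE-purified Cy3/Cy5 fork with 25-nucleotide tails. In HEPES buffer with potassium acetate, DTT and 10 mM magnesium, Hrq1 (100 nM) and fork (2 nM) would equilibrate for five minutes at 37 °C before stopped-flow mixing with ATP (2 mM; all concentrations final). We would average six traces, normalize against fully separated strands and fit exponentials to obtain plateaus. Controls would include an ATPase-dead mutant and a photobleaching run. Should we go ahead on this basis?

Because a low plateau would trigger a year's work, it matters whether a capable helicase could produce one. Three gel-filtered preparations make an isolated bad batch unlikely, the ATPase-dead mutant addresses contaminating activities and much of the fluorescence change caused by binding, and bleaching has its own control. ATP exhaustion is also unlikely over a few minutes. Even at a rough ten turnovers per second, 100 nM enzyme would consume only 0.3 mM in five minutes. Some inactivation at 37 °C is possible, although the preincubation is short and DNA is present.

Reannealing could lower the plateau too, although spontaneous pairing at 2 nM should be fairly slow. The broader question is whether a yield from one protocol can show what the enzyme cannot do. Every trace begins with Hrq1 equilibrated on DNA without ATP, so agreement among preparations says nothing about whether that starting state is its most active one.

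Preloading is customary, and general principles give little reason to distrust it. The rest comes from limited experimental evidence on this helicase rather than deduction: Hrq1 preincubated with ATP and then mixed with DNA unwinds faster and can open roughly twice as much of the same fork. Monomers benefit too, so gel filtration is no safeguard. The mechanism is unknown, and the effect is not established for other helicases. Here it could turn a clear majority of forks unwound into a reproducible minority, and launch the search on a false premise.

Both orders should therefore be measured before deciding. The added arm should hold Hrq1 with ATP and magnesium for five minutes at 37 °C and start with DNA, keeping the same controls and final concentrations of 100 nM enzyme, 2 mM ATP and 2 nM fork. The partner search deserves consideration only if both plateaus stay below half.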